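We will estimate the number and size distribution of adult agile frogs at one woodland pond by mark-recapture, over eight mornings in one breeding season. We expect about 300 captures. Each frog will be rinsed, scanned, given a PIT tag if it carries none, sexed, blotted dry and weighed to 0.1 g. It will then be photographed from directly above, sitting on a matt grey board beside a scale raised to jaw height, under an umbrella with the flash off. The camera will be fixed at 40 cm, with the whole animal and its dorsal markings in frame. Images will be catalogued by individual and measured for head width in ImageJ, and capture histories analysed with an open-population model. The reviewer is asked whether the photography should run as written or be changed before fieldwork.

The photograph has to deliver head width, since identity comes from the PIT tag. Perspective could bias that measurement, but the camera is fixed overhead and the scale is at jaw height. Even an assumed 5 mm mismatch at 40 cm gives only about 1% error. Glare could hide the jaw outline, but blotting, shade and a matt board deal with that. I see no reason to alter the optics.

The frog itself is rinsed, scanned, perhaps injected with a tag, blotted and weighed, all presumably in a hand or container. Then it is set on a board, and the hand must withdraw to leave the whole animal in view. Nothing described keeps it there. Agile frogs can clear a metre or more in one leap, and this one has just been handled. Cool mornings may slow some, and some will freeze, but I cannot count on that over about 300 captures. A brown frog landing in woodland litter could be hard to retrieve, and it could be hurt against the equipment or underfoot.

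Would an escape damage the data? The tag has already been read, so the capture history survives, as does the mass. All that would be missing is one head width, which a retake or a later recapture of the same tagged animal can supply. To distort the size distribution, losses would have to be both common and related to size, and nothing here indicates that. Since every frog already has a recorded sex and mass, such a pattern would also be visible in the data. The animal's safety calls for ordinary careful handling, so I would work at ground level with a soft net within reach.

Does a freely sitting frog show everything the picture needs? Its folded legs hide some markings, and its posture will differ between captures. That would concern me if the images had to be matched to recognize individuals, because missed matches would inflate the population estimate. Here the tag determines whose record each image joins. The only feature being measured is the width across a rigid skull, which is visible from above however the legs lie, and the scale has been placed for a frog in just that position.

The population estimate does not depend on the photographs, and the setup suits the measurement that does. I am confident that the photography should run as written.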